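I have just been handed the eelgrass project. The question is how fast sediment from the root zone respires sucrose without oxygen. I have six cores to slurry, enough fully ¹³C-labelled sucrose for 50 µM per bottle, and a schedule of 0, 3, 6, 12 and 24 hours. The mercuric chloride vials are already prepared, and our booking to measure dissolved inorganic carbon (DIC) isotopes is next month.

Can I trust those vials for a month? Mercury sometimes leaves cells active, and I am adding 600 µM ¹³C, so even modest respiration in storage would distort my slope.

I will freeze 2 ml unpoisoned at each sampling and measure the labelled sucrose left, Sₜ, against the starting value, S₀. Then I will require [DIC] × (sample minus natural ¹³C atom fraction) ≤ 12 × (S₀ − Sₜ). Any vial breaking that limit beyond combined measurement error gets excluded and reported. I could still miss small failures, because fermentation products and biomass also take carbon.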